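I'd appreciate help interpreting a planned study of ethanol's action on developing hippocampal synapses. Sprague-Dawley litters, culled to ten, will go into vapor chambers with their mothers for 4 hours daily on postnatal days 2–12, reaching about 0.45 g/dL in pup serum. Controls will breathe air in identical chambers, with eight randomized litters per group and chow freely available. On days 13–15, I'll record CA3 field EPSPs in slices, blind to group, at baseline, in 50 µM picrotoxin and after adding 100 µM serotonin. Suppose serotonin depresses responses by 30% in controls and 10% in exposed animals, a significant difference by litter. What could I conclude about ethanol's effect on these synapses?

Randomized litters, identical chambers, blind recording and analysis by litter make this a sound test of whether the exposure regimen changes the serotonin response. Because picrotoxin is present, the difference is also unlikely to reflect altered GABA-A transmission during recording.

The harder question is whether ethanol acted on the brain or by depriving the pups of milk. For nutrition to matter, feeding would have to be disrupted substantially and repeatedly, and at this dose that is likely. A serum level of 0.45 g/dL is about 100 mM, enough to sedate pups heavily and impair suckling. Neonates clear ethanol slowly, so intoxication will last many hours beyond each four-hour session. This recurs for eleven days, during which pups normally triple their weight or more and hippocampal synapses are forming rapidly. The mothers will probably have much lower ethanol levels, although their nursing may also suffer.

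Your air controls share none of this. Culling equalizes competition, and free chow feeds the mother, but neither makes a sedated pup suckle. I would expect the exposed pups to be lighter. Early undernutrition can itself alter hippocampal maturation and serotonin signalling, and recording one to three days later leaves little time for recovery. How much it contributes to your difference cannot be determined from these two groups.

Record daily weights and milk bands, and add air-exposed litters whose access to milk is limited to match the exposed pups' growth, ideally using a non-lactating foster female to maintain warmth and care. A lower dose that spares growth would also help. Statistical adjustment for weight alone would not settle it.

As designed, you could conclude that this exposure regimen blunts serotonin's depression of CA3 excitatory responses shortly afterwards, but you could not attribute that to ethanol's action on the synapses independently of undernutrition.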